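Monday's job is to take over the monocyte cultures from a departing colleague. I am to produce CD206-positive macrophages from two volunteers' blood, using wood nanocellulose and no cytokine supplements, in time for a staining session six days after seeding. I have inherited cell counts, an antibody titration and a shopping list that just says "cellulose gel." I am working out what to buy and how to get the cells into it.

I need phosphorylated fibrils specifically. They should make roughly four-fifths of the cells positive, while the common carboxylated gel would give about half as many and sulfated gel fewer still, despite similar stiffness and substitution. I will buy it at 0.5% and keep it close to that strength: 19 volumes of autoclaved gel take one of 10× PBS, and 20 volumes of this take one of concentrated cells. Since the evidence is narrow, I will verify the lot on day six against each volunteer's unstimulated and M-CSF/IL-4 wells.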